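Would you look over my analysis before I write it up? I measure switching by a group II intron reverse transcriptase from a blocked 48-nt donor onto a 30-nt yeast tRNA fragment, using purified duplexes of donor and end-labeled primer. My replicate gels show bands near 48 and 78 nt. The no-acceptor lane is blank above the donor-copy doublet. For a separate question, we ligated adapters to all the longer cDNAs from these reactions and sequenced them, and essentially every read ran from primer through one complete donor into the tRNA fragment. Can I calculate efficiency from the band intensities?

Yes, the ordinary intensity ratio is right for these reactions.

Band sizes mislead when the longer products include molecules that never reached the acceptor. This kind of enzyme can jump to an internal site or the blocked end of another donor, and leftover primer may initiate directly at a template end. When those products are present, each band has to be weighted by the share that really contains acceptor.

Your sequencing shows that they are negligible here. Recovering the cDNAs by ligation did not require tRNA sequence, so donor-only products could have appeared, yet essentially all reads were properly primed switches to the acceptor. Your blank no-acceptor lane agrees, independently of any amplification bias. You have nothing to correct and need no further sequencing.

1. Use a scan within the detector's linear range, and subtract local background in the same way for every lane.
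2. Draw one box around the doublet near 48 nt and call its signal U. The upper member is what you would expect from non-templated additions, and it belongs with the completed, unswitched copies.
3. Add up the 78-nt band and any longer products, and call the total S.
4. Ignore unextended primer and cDNAs that stopped within the donor, since they never reached the point of switching from its end.
5. Calculate percent switched = 100 × S / (U + S). Each cDNA carries one label, so make no adjustment for length.
6. Work out the value separately for each replicate, then report the mean and spread.

In your methods, define efficiency as the percentage of completed donor copies that continued into the tRNA fragment. Give the reaction time and the concentrations of enzyme, duplex and acceptor, since the result applies to those conditions. One sentence citing the reads and the control lane will support your band assignment.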